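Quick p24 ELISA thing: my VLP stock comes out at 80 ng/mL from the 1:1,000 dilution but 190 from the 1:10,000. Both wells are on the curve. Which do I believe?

I'd provisionally believe 80 ng/mL. Assuming those are dilution-corrected values, the wells held 80 and 19 pg/mL. The second is near the bottom of many p24 curves, where roughly 12 pg/mL of extra background would explain the whole discrepancy.

If that well is comfortably above your blank and lowest standard, suspect carryover during dilution, or matrix interference or incomplete lysis suppressing the 1:1,000 reading.

To settle it, lyse a fresh aliquot fully and run duplicate twofold dilutions from 1:500 to 1:8,000 in the standards' diluent, changing tips at each step. Use the range where corrected values agree within about 20%. If they climb and then plateau while still well above background, you have interference and should use the plateau.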